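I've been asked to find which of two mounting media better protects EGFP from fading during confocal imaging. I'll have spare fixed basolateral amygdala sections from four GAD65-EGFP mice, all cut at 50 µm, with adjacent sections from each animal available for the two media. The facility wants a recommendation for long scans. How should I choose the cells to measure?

Differences in expression between mice are the obvious worry, but each mouse will contribute to both media.

What catches my attention is picking cells by an identity marker outside its home territory. It may mark additional types there, and their traits get ascribed to the intended one. Despite this line's cortical selectivity, roughly a third of its green basolateral amygdala cells seem to be principal neurons. Any claim about interneurons would require an excitatory counterstain and cell-by-cell identification.

But that mistake needs a conclusion about cell type, and mine concerns a fluorophore. Principal neurons will probably be in my sample, containing the same EGFP as the rest. I'll take well-focused, unsaturated green somata at matched depths, scan them repeatedly with identical settings, and divide each background-subtracted trace by its starting value. Then I'll compare media within each mouse and recommend the one with slower fading.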